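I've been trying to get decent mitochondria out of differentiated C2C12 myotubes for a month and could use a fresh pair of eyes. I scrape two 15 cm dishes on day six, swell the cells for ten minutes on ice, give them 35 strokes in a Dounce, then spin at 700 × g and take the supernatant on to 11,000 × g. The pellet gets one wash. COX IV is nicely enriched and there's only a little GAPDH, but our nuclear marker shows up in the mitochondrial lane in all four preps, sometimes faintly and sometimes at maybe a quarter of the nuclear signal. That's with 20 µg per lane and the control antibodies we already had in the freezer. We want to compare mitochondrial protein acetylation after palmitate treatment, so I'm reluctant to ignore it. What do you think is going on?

I'd first check which nuclear marker you're using. Freezer antibodies often target transcription factors, and several, including CREB, STAT3 and p53, can also occur in mitochondria, making a clean prep look contaminated. So can c-Jun and Jun-D in some human cells, though that's uncertain in C2C12. If yours is a histone or lamin, the variability suggests nuclear fragments from those 35 strokes.

- Reprobe for lamin B1 and histone H3, and stain some pellet with DAPI. If all are negative, with both markers strong in the nuclear lane, change markers and carry on.
- If they're positive, try 15 to 20 strokes, restore sucrose to 250 mM immediately, and clear twice at 1,000 × g. Keep Percoll as the fallback.

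Histones can dominate an acetyl-lysine blot around 11 to 17 kDa, so check H3 in both treatment groups. Include 10 mM nicotinamide and 1 µM trichostatin A in your buffers to preserve acetylation.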